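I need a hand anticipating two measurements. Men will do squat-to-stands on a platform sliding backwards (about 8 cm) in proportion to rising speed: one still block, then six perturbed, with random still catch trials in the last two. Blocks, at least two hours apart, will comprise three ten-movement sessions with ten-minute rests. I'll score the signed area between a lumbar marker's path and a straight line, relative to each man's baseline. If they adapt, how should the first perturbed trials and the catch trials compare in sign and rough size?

The starting point is the mechanics of an unexpected slide. As the platform carries the feet backwards, inertia leaves the body relatively forward, so the lumbar path bows forwards over the feet. Call that baseline-corrected area +A. Adaptation adds an anticipatory backward correction of size C, leaving roughly A − C on late perturbed trials. On an unannounced still trial, the correction runs without the slide and produces roughly −C.

One risk is the reference frame. The 8 cm slide is comparable to, or larger than, the likely bowing, so a marker can move backwards in the room while moving forwards relative to the feet. Subtracting platform position before calculating the area puts moving and still trials on the same footing.

A second is that the men might simply stiffen or react faster, reducing the error without producing an aftereffect. That would have to account for nearly all the improvement to abolish the reversal. It is unlikely with a consistent perturbation tied to each man's own movement, which favours prediction. Feedback should still trim the backward excursion, because there is little room to sway towards the heels.

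A third is forgetting during the breaks. Some is likely, but about 120 perturbed movements precede the catch blocks, and relearning is usually quick. Occasional catch trials should likewise weaken the compensation only briefly.

The first perturbed trials and the catch trials should therefore have opposite signs, forwards and backwards respectively, relative to the feet. Their sizes should be of the same order, with the catch trials probably somewhat smaller. As a rough check, the catch magnitude should approach the drop in area from first to late perturbed trials: a fall from +A to +0.3A predicts up to about −0.7A. A near mirror image would require almost complete predictive compensation.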